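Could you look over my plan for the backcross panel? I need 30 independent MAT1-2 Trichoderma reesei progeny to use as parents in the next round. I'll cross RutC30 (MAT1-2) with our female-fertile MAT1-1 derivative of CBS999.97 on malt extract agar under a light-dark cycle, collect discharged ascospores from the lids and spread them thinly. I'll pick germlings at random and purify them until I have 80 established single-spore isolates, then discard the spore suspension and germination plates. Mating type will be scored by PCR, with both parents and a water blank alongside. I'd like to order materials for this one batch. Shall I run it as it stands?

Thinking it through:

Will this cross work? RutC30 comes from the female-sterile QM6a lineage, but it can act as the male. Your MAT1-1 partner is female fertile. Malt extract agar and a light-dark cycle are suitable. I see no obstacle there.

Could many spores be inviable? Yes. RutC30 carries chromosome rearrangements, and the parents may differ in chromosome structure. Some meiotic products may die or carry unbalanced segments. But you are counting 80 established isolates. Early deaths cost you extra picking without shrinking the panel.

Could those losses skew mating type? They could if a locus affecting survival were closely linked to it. Can I rule that out? No. RutC30 went through repeated mutagenesis, and nothing in your plan shows that its surviving progeny segregate evenly. If only a third were MAT1-2, 80 isolates would already be expected to fall short.

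Which way does it actually go? Reasoning cannot tell me that. Limited experimental evidence indicates that RutC30 crossed with this partner gives only a little over a quarter MAT1-2 among viable progeny, even with random picking. The rearrangements are suspected, but the cause is not established. So 80 isolates would give roughly 22.

How many should you order for? About 110 would reach 30 on average, which leaves nearly even odds of failure. About 150 gives a sound margin.

Can you check early? Yes. Type the first 60 as they become established, while keeping the remaining spores. Around 16 MAT1-2 would fit the expected shortage, so you would carry on to 150. Around 30 would mean your cross is closer to even, and you could stop once the quota is met. Ten or fewer would suggest a worse skew, so you would pick more.

Do not run it with 80. Budget for 150 established isolates, and discard nothing until 30 MAT1-2 progeny are confirmed.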